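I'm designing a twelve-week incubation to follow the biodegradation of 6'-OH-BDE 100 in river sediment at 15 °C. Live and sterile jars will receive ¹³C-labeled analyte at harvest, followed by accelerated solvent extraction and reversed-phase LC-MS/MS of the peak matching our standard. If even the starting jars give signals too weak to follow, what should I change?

You want to measure a transformation, but your workup is energetic enough to cause one of its own. Changes made during preparation then get charged to the process being studied. Protein chemists face this when restoring metals to SOD1 also oxidizes its cysteines, possibly explaining some protection credited to the metals.

Your extraction enhances conversion of analyte and label into an unidentified, slightly earlier-eluting OH-pentaBDE. Equal conversion preserves their ratio, but shrinks both parent peaks. The resulting nondetects, even in starting and sterile jars, could hide any real degradation.

Try changing the integration before raising the dose. Find the product by comparing a freshly spiked, extracted sediment with solvent standard. Use the label to position both peaks in every injection, and combine parent and product areas in each channel before dividing native by labeled, for calibrants too. Compare the product's share between channels, and investigate any mismatch before trusting that jar's sum, since a coeluting isomer or unequal conversion could distort it.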